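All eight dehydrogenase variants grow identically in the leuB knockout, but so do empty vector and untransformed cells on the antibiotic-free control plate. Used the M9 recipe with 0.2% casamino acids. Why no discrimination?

The casamino acids are almost certainly supplying the leucine. At 0.2% they provide roughly 100 mg/L or more, well above what a leuB mutant needs, so nothing is being selected and the result says nothing yet about your variants.

Remake the M9 with 0.4% glucose, 2 mM magnesium sulfate, 0.1 mM calcium chloride and thiamine, plus inducer if needed. If the strain has other auxotrophies, add those nutrients individually, or use a defined leucine dropout mix for faster growth. Wash the cells twice in M9 salts, match the ODs and spot tenfold dilutions, since heavy streaks carry over enough nutrients to grow.

Plate with and without 50 mg/L leucine, including empty vector and wild-type leuB, and score daily for three or four days. Keep the antibiotic for plasmid-bearing cells. Empty vector should grow only with leucine, and wild type on both. If empty vector still grows without it, suspect a wrong or mixed stock, or reversion if the allele is a point mutation. Restreak, test single colonies and check the locus by PCR or sequencing.

If the controls behave but all eight variants still match, expression is probably high enough to hide their differences. Reduce or omit the inducer and compare growth rates in liquid medium, moving to a lower-copy plasmid if necessary.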